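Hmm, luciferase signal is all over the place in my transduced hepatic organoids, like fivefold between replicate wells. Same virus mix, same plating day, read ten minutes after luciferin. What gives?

My first suspect is different amounts of organoid per well, since fragments settle quickly during plating and growth magnifies the difference. Close behind is your ten-minute read, when luciferin may still be diffusing into the domes and the signal is climbing at different rates. Uneven transduction comes third, unless you infected each well separately through the gel, in which case it goes to the top.

To separate these, take brightfield images, add luciferin at 150 µg/mL, and read every two to three minutes for 45 to 60 minutes at 37°C. If the wells converge, timing was the problem, and you should read at the plateau. If they stay apart but track total organoid area, it is biomass. If the spread survives that correction, check a constitutive marker or vector copy number. Also look at the plate map for edge effects or a trend in pipetting order.

Next time, transduce one pool in suspension, select if possible, and plate evenly sized fragments, remixing every few wells. Use identical, centered domes in white plates, fill the outer wells with PBS, and add warm luciferin with a multichannel.

For treatment experiments, normalizing each well to its own pretreatment reading removes much of the remaining spread. If live reads stay noisy, lyse thoroughly and normalize to DNA or a second luciferase, since Matrigel swamps protein assays.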